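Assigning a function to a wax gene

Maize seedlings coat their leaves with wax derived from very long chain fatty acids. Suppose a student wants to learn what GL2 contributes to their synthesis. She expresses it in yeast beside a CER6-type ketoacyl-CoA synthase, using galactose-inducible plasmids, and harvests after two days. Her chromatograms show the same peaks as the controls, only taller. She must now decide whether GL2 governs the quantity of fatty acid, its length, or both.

The longest chain seen in yeast reflects the culture conditions as well as the proteins. A maize pair that stops at 28:0 after GAL1 induction can reach 30:0 under constitutive expression, so taller peaks alone leave the question of length open.

The better starting point is to place both genes behind GPD on high-copy plasmids in a wild-type diploid, and grow it in selective glucose medium for 72 hours at 30°C. Promoter, carbon source and time are adopted as a set because their individual effects have not been separated. Empty vector and each single gene serve as controls, and standards establish that small amounts of 30:0 and beyond are measurable.

Quantity and length are then scored independently. Extension is inferred when only the pair yields a longer product, and is confirmed in a second diploid. Any upper limit remains provisional until other regimes and hosts have been tried. Even a successful assay may fall short of the roughly 34 carbons that maize makes, so conclusions should be checked in mutant or complemented plants.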